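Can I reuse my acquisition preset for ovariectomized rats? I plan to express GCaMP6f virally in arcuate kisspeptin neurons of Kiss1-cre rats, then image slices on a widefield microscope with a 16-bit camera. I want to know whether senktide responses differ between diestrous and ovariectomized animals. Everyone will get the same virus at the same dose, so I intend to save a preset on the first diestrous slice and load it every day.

Test it on both groups first, because the same construct doesn't guarantee the same brightness. In slices from adult Kiss1-cre × ROSA26-CAG-GCaMP6f mice, these neurons are severalfold brighter at rest 5–19 days after gonadectomy, and they react more strongly to senktide. Whether that carries over to rats or viral expression is unsettled, but if it does, your preset could cut off the largest responses.

Start with two or three rats per group at one setting that doesn't saturate at rest. Compare background-subtracted fluorescence between events, then give your highest senktide concentration and look for clipped pixels.

Keep the preset if ovariectomized peaks stay in range and diestrous cells are well above noise. If no setting achieves both, fix exposure and gain and vary the light for each slice until the baseline histograms match. A starting target, borrowed from mice, is a 90th percentile below 20,000 counts. Since light doses will then differ, log the power and compare bleaching. Settle this before collecting your main cohort.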